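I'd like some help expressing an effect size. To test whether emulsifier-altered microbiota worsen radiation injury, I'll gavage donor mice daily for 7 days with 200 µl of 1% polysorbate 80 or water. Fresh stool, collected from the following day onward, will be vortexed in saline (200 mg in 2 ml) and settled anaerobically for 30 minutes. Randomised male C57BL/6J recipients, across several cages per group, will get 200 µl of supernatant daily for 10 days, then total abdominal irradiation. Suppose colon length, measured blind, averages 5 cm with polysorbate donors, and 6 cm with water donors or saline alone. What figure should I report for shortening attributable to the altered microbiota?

The obvious reading is that microbiota from polysorbate-treated donors shorten the irradiated colon by 1 cm, or about 17% of the 6 cm control length. Water-donor recipients are the right comparison, since they also receive a stool preparation, and their agreement with the saline group indicates that transplantation alone has no evident effect on length.

That attribution would fail if enough polysorbate 80 came across in the stool to injure recipients directly. Only one group would be exposed, so it is worth estimating the dose. Each donor gets 200 µl of a 1% solution, which is about 2 mg a day. A mouse passes very roughly 1 g of stool daily, and each recipient gets the extract of about 20 mg, or 2% of that output. Even if an entire daily dose emerged intact in one day's stool and all of it entered the supernatant, a recipient would get roughly 40 µg, a fiftieth of the donor dose.

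The real amount should be much lower. Polysorbate 80 is extensively hydrolysed by intestinal lipases, and mouse gut transit takes hours, so much of the last dose will have passed before you begin collecting the next day. Fresh stool collected later in the ten-day course will contain essentially none. For carryover to explain your result, a brief trace exposure would have to cost a sixth of the colon's length, which is implausible. The transferred bacteria, by contrast, can multiply and are replenished daily.

The straightforward reading holds. Report that the polysorbate-altered microbiota shortened the colon after irradiation by 1 cm, or about 17%, relative to water-donor microbiota, calculated as (6 − 5)/6. Give the group means and a 95% confidence interval for the difference, with cage accounted for in the analysis.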